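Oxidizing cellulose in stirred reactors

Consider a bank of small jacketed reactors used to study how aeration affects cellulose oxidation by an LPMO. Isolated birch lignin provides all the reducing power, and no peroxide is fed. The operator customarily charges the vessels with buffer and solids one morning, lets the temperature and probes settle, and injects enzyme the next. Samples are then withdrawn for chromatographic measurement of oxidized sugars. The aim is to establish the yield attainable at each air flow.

The charging sequence should be changed so that fresh lignin, cellulose and enzyme enter together. Lignin seems to pass electrons to LPMOs by way of small phenolics in solution, which makes a long equilibration look helpful. In practice, a warm day in buffer with cellulose can diminish the eventual yield, even though the vessel retains all its contents. Which of the two solids changes is unknown. The customary sequence thus risks understating the yield at every air flow.

Where there is a choice, select lignin of low molecular weight and high free phenolic content. Weigh it beforehand, but leave it dry and unwashed. Once soaked and washed, the solid seems unable to restore its mediators readily and sustains very little oxidation.

Stabilize the probes in buffer alone. When the enzyme is at hand, add lignin to 10 mg/mL, phosphoric acid swollen cellulose to 2% w/v and enzyme at 25 mg per gram of cellulose in quick succession, with matching intervals for all vessels. Should anything be late, defer the whole charge. Agitate liquid and solids together for 24 hours at pH 5 and 50 °C, or under conditions better suited to the enzyme.

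Analyze the products by anion-exchange chromatography alongside controls lacking enzyme or donor. A reference with 1 mM ascorbate will usually show more product and a few additional peaks. Separate assays of whole lignin, extract and washed residue can reveal where the donor activity resides.

Simultaneous charging is a default built on slender evidence, and laboratories have not all seen the same behavior. Cooler or shorter waits, and lignin soaked alone and then used whole, remain untested. Reactors supplied with peroxide or another reductant may escape the penalty. Operators should therefore check their own system with replicate precharged and freshly charged vessels, timed equally from enzyme injection. Divide the precharged blank-corrected oxidized peak area by the fresh value, and retain precharging only if the quotient is roughly one or more.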